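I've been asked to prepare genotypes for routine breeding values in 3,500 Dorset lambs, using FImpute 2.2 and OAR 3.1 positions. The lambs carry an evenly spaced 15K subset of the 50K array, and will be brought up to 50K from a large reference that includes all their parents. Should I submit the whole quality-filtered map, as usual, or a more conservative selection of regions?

A distant reference would be the standard worry, but every parent is in this one. I pause instead over filling in everything regardless of location, since prediction can break down where a handful of known values must account for a crowd of unknown ones. With this software and assembly, sequence imputation can lose all of chromosome 10 to the block at 70–74 Mb, probably because its few markers can't resolve so much variation. Trimming would make sense for that job.

But that failure involves a local excess of sequence variants, and my files contain no sequence data. I'm inferring roughly two or three array markers for each one observed, at even spacing, so the pile-up never enters the program. Cutting regions would only discard useful markers. I'll submit the whole filtered map.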